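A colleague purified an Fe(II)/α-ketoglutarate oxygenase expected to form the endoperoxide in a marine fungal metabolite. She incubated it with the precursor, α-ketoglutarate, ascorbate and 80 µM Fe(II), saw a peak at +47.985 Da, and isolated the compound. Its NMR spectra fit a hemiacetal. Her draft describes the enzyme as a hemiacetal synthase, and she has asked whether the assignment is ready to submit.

Repeat the assay with no added iron before naming this enzyme. Excess Fe(II), kept reduced by ascorbate, can rearrange an endoperoxide into an equal-mass isomer, so her structure could be correct and her functional assignment wrong.

Use about 10 µM enzyme, purified without chelators to retain its metal, with 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Sample over 2.5 hours at 30 °C. Alongside it, run separate reactions with 100 µM FeSO₄, with 1 mM EDTA and without α-ketoglutarate. Quench without acid and compare retention times.

If iron replaces another +47.985 Da peak with the hemiacetal, isolate that other compound. Evidence for this artifact is thin, so check whether Fe(II) and ascorbate convert it without enzyme. Support its NMR assignment by hydrogenolysis over palladium on carbon, which should add 2.016 Da but can give mixtures.

Should the protein be inactive, load it with iron and desalt it. Should both conditions give the same products, her original assay is acceptable.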